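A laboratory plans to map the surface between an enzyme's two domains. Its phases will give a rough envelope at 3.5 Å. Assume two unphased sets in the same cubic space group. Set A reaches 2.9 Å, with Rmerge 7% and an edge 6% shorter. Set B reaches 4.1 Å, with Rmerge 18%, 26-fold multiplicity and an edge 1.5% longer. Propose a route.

Model answer: The sharpest data come from the most altered packing. When packing changes rearrange a molecule, no single rigid fit superimposes the copies, and averaging degrades them. Such rearrangement probably underlies failures with strongly shrunken crystals. Using A first could therefore blur both domains and their contact.

Average with B first, because its cell is closer. Its Rmerge is misleading, since Rpim is about 18%/√25, or 3.6%. Mask provisional helices in the density-modified map and refine a near-identity operator. Then excise each domain's density and locate it separately in A by molecular replacement. A top hit with a Z-score near 6 may be right if it adjoins the confidently placed domain. Phase from both, build the interface if both are interpretable, and confirm with Rfree.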